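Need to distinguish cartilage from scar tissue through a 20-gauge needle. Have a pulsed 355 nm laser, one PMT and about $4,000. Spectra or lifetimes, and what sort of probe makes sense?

I'd use lifetimes, provided your pulses are about 1 ns or shorter and the PMT is fast. Both tissues are collagen-rich with overlapping spectra, and lifetimes are less affected by blood and probe contact.

- For the probe, glue two 200 µm core, 0.22 NA, high-OH silica fibers side by side and polish them. Polyimide-coated ones fit the roughly 0.6 mm bore, and separate excitation and collection fibers reduce background. Allow $500.
- For detection, use a 355 nm blocking long-pass and swappable bandpasses near 390 and 450 nm. Allow $1,500 with lenses and mounts.
- Spend the rest on a used oscilloscope with at least 500 MHz bandwidth and 2.5 GS/s, plus a trigger photodiode.

Start near 0.1 µJ at the tip and average 100 pulses. Record the instrument response from attenuated laser scatter, then check against POPOP in ethanol (about 1.3 ns). Flush with saline and measure in gentle contact.

Try known samples from several specimens before building the needle, ideally confirmed by histology, since fibrocartilage may look much like scar.

If your laser is too slow or the lifetimes overlap, try the 390/450 intensity ratio with the same hardware. If you need more room for flushing, use one fiber with a dichroic. Make it about 2 m long, so any background from the launch end arrives 20 ns before the tissue signal and can be gated out. Check a saline blank and subtract whatever remains inside the gate.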